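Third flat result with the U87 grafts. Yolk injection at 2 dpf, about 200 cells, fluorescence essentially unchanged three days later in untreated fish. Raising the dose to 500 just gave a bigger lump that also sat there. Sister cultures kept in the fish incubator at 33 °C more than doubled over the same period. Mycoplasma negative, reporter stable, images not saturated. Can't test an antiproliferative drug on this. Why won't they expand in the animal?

The yolk is the likeliest problem. It is a lipid-rich compartment with little vascular or matrix support, and cells that grow well elsewhere can merely persist or shrink there. This varies between labs, so check with your own cells.

I'd move to the brain. At 2 dpf, inject about 50 to 100 cells in 1 to 2 nl into the midbrain or hindbrain ventricle, using a single-cell suspension in PBS with 2% PVP. Hold at 33 to 34 °C, take the baseline one day later, after the initial cell loss, and image each fish daily to four days after injection, with approval for work beyond 5 dpf.

The other possibilities are that division is balanced by death, or that your measurement hides growth. U87 forms compact balls, which widefield imaging underestimates even without saturation. Use confocal volumes or, better, nuclear counts. A single endpoint can also miss a rise and fall, as some yolk grafts drop at 5 to 6 dpf, possibly through host immunity. If your untreated grafts peak, fix that day for the drug readout.

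To separate these, run yolk and brain grafts side by side, about 20 each, and stain for human Ki-67 and cleaved caspase-3. Little Ki-67 means arrest, plenty of both means turnover, and high Ki-67 with little death points to the measurement.

If brain grafts also stall, try the perivitelline space, which is better anyway if your drug crosses the blood-brain barrier poorly, or switch to U251. Where cells cycle without net expansion, EdU incorporation can still give you an antiproliferative readout.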